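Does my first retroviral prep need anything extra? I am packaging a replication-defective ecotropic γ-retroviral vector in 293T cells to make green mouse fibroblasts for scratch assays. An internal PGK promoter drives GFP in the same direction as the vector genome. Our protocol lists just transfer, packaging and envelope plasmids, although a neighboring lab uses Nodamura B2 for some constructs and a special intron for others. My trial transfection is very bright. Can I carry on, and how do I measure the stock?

Yes, carry on with your three plasmids.

Your neighbors' tools address a problem with cassettes that point against the vector genome. Opposing transcripts pair into double-stranded RNA, which reduces yield. B2 dampens the response, whereas an intron bearing an antisense polyadenylation signal ends the offending transcript early. Using both can lower γ-retroviral titer, which is a reason to keep separate recipes.

Your PGK promoter points the same way as the genome. Its transcript comes from the same strand, so that source of double-stranded RNA is absent and neither remedy is called for. The ordinary workflow applies.

1. Transfect healthy producers with the amounts in your protocol, under your lab's approved containment, and change the medium the next day.

2. Use their fluorescence as a rough transfection check. Bright cells are expected with your construct, and a dark plate would be worth troubleshooting.

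3. Collect the supernatant at about 48 hours and pass it through a low-protein-binding 0.45 µm filter to remove cells.

4. Add serial dilutions to a known number of mouse cells, such as NIH 3T3, keeping one well untreated to set the gate. Ordinary human cells are unsuitable because they lack a functional ecotropic receptor. Keep the cells subconfluent, since this vector needs dividing targets.

5. Measure GFP by flow cytometry two to three days later and select a well that is clearly above background but under 20% positive. At higher fractions, multiple entries into one cell make you underestimate the stock.

6. Calculate transducing units per mL as the GFP-positive fraction × cells seeded ÷ mL of undiluted supernatant added.

If that gives enough vector for your fibroblasts, there is nothing further to optimize.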